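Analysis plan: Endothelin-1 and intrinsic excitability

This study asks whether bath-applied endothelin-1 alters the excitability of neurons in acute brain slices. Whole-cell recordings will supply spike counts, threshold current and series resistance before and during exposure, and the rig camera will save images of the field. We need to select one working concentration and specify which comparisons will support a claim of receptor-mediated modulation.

Concentration. We will select the dose by vascular tolerance. Selecting for maximal suppression would favor an artifact, because 1 nM or more constricts vessels within slices, unsettles recordings and eliminates spikes. Separate slices will receive 50, 100 or 200 pM. The highest level producing no narrowing of a nearby large vessel, no tissue displacement and no more than 15% change in series resistance over 30 minutes will be adopted. We anticipate 200 pM, although support for that figure is thin and the interval up to 1 nM is uncharacterized.

Outcomes. Firing frequency and threshold current will come from 500 ms steps spanning 0 to 500 pA. Changes from baseline will be compared with those in time-matched vehicle recordings. Receptor tests will use the same dose and include antagonist-only groups.

Interpretation. Partial suppression in a stable cell that can still spike will count as modulation. Total silence at any nanomolar exposure will require repetition at 200 pM or below. Neither clean vehicle data nor antagonist protection will waive this rule, since a vascular artifact predicts both.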